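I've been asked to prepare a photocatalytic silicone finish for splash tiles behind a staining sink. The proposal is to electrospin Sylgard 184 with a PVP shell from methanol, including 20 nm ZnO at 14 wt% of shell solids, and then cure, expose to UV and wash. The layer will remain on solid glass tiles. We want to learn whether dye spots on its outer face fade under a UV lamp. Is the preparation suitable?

This recipe would worry me in a filter. Shell loadings of 5–16 wt% give a nearly airtight layer after curing, UV and washing, probably through shrinkage or closure of the spaces between fibers. For something that had to breathe, I would cure and wash first and attach the ZnO afterward.

But my layer stays on solid glass. No air is meant to cross it, and both the dye and the light arrive at its exposed face. Losing permeability costs me nothing, so shell loading is a reasonable choice.

I'll disperse the ZnO in the methanolic PVP at the proposed 14 wt% of solids and spin it around the silicone, collecting on glass at 100 °C. The tiles will spend another 24 hours at that temperature. For the UV step, I'll choose two hours at 365 nm and 5 mW/cm². Then I'll rinse three times in ethanol, using enough to cover each surface, and let them dry. Several tiles spun without ZnO will go through identical handling.

Much of the ZnO comes off in the wash, so I must record 14 wt% as the amount in the starting shell solids. For the same reason, I'll judge activity only on fully rinsed tiles. An unwashed surface would carry catalyst that the final product won't have.

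For the test, I'll place equal dye spots on loaded and plain tiles, illuminate some of each, and keep the others dark. Reading the color at fixed intervals under the same lighting will let me distinguish photocatalysis from fading caused by the lamp alone or changes that happen without light. Replicate tiles will show how consistent the finish is.

I don't need an airflow measurement or a separate attachment bath to answer this question. I'll keep the ZnO in the shell and make the tiles as proposed.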